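A hasty reader of a nucleosome map takes a gap at a promoter for bare DNA. Yet these maps count only DNA fragments of a standard length left after enzyme digestion. Fragile nucleosomes yield shorter pieces, so occupied sites can look vacant.

Likewise, physiologists who recognise noradrenergic neurons in the rat brainstem by a notch in their electrical spikes miss many likely candidates that have none. In both cases, a rule fitted to the familiar specimen removes a whole class.

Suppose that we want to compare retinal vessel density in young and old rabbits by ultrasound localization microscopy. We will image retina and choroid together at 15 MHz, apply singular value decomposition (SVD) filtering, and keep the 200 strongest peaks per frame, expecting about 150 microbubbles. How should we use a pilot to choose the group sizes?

Brightness is the entry requirement here, as length and shape were above, and its losses will fall on the weakest signals. Dim retinal bubbles probably lose their places to choroidal bubbles, clutter and noise. Retinal density could read near zero at both ages, giving a misleadingly small variance and hiding any difference, however many rabbits were added.

A per-frame cap can erase the retinal layer even when it exceeds the expected bubble count. First reprocess the pilot without it, changing nothing else, and look for coherent vessels above the background of the avascular vitreous. That map admits too many false localizations to supply a variance. For measurement, register the frames, apply SVD, high-pass filter any remaining tissue signal, subtract the standard deviation of vitreous intensity, and separate the flow directions. Then localize with no cap that frames routinely reach, and calculate group sizes from those densities.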